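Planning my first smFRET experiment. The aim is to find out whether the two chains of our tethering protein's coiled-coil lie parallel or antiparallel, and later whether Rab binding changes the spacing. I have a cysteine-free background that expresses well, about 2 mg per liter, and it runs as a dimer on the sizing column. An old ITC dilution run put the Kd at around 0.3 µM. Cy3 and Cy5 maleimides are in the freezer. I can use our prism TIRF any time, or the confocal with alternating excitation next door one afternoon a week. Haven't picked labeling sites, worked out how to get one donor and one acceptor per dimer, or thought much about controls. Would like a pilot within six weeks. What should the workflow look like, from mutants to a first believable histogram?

I'd use the confocal for the pilot and design around dissociation: with a 0.3 µM Kd, dimers will eventually fall apart at single-molecule concentrations. The Kd doesn't tell you how fast, so freshly diluted ones may last long enough to measure. Excess unlabeled protein would just exchange away your labeled partners.

In weeks one and two, make single cysteines near each end of the coil, at exposed b, c or f heptad positions. Mixing separately labeled batches gives N/N, C/C and N/C pairs. Parallel chains give high FRET for N/N and C/C, and antiparallel chains for N/C.

In week three, reduce, desalt and label with fivefold excess dye at pH 7.2. Remove free dye, aim for over 70% labeling and confirm dimerization.

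In week four, mix Cy3 and Cy5 batches equally at 5 to 10 µM and follow exchange by bulk FRET, which may already settle the orientation. At best, half the dimers will carry both dyes. Keep this stock concentrated so it stays mostly dimeric.

In weeks five and six, dilute to 50 to 100 pM in buffer with BSA and Trolox, and record immediately, repeating with fresh dilutions. Plot the fraction of bursts with both dyes against time since dilution to find your usable window. Collect a few thousand bursts with intermediate stoichiometry. Include donor-only, acceptor-only and DNA FRET controls.

If dimers vanish too quickly, trap them at micromolar concentration in 100 nm biotinylated vesicles for TIRF, where one pair stays effectively micromolar. For the Rab work, check that binding doesn't change Cy3 brightness, which can mimic a distance change.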